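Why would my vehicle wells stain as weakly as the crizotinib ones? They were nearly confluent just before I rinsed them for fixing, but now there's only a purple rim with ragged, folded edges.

Your vehicle monolayers almost certainly peeled off during the rinse. Nearly confluent cells can lift as one sheet, leaving just that ragged, folded rim, while sparser treated cells often stay put. The staining no longer reflects growth, so repeat the plate before drawing conclusions about crizotinib.

These are the likely contributors, in order:

1. The rinse was too forceful. Skip it, remove the medium by hand pipette rather than vacuum, and add fixative slowly down the wall. Use 4% paraformaldehyde for 15 minutes, then stain with 0.1 to 0.5% crystal violet for 20 minutes. Wash by dipping the plate in a tub of water, and air dry.

2. The controls were too dense. Seed a third to half as many cells in all wells, aiming for 70 to 80% confluence in vehicle at the endpoint. This also stops the controls from plateauing and masking the drug effect.

3. The buffer loosened the cells. Cold PBS or PBS without calcium and magnesium weakens attachment. If you need a rinse, use warm PBS containing both, and handle a few wells at a time so none dry out.

4. The line attaches weakly. If gentler handling isn't enough, coat all wells with collagen I or poly-D-lysine.

To confirm, look at the rim under the microscope, where you should see dense, rolled-over cells beside bare plastic. Then grow a few spare wells to the same density and compare your usual rinse with direct fixation, checking after each step. If only the rinsed wells peel, dropping the rinse is enough. If both do, lower the density and coat.

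Should the sheets still lift, add an equal volume of 8% paraformaldehyde straight to the medium, or switch to a readout without washes, such as CellTiter-Glo or resazurin. Photograph the wells before fixing next time, so you have a record of the result whatever happens during staining.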